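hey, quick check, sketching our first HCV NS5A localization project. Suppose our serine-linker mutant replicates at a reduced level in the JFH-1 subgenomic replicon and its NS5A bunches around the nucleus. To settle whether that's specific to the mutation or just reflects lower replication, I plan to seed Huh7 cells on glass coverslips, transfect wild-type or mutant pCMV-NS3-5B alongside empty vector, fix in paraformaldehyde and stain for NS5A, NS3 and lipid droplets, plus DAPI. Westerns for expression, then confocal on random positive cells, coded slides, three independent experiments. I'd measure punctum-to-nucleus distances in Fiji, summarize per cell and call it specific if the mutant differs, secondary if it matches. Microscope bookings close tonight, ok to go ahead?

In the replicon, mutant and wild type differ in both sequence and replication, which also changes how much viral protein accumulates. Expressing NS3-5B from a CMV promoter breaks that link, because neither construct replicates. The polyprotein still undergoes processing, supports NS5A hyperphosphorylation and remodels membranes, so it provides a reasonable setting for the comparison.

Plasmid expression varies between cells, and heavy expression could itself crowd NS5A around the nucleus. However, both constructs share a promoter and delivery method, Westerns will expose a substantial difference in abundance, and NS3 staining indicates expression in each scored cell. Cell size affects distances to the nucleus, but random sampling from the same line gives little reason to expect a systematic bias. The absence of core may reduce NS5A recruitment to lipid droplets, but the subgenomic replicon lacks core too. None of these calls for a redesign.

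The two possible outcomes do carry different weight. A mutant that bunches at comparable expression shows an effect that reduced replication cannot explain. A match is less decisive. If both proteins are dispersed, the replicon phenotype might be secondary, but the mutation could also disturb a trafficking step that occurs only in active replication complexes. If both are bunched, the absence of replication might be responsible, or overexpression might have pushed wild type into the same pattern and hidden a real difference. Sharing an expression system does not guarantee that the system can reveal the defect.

Nor does it guarantee that bunching under forced expression has the same cause as bunching in the replicon. Plasmid findings vary between laboratories, so either outcome should be checked during replication.

The useful question is therefore whether NS5A bunches whenever replication falls this far. Abolishing replication cannot answer that, but unrelated mutants with the same impairment can. If they keep a wild-type distribution, reduced replication alone does not explain the linker mutant. If they also bunch, specificity remains unproven. They should lie outside the linker, since neighboring mutations may share its mechanism.

Book the microscope, but let a replicon comparison decide and keep the plasmids as a complement. Run wild type, the linker mutant, two equally impaired controls such as domain II mutants, and a polymerase-dead background control. Fix at about 72 to 96 hours, verify that replication and viral protein are similarly reduced at that point, and apply the planned blinded distance measurements.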